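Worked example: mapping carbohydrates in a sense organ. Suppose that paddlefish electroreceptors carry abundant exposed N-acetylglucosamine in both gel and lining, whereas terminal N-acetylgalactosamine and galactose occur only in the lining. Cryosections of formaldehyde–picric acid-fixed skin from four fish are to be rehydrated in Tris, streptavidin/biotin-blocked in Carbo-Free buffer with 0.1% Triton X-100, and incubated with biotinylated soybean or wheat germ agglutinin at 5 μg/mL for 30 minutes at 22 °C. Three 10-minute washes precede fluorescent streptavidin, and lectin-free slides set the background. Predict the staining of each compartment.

The fluorescence tells me where streptavidin finds biotin, which should be wherever lectin has survived the washes. Wheat germ agglutinin binds N-acetylglucosamine, while soybean agglutinin prefers terminal N-acetylgalactosamine and binds galactose more weakly. Endogenous biotin is blocked, the blocker is essentially free of competing glycoproteins, and the lectin-free slides reveal fixative fluorescence and stray streptavidin.

What would I see if the target sugars were absent? The lectins might still stick to gel or fixed tissue, and lectin-free slides would miss that. Wheat germ agglutinin is basic and also recognises sialic acid, so an acidic gel could give some signal regardless. Here, however, that would only add to staining in compartments already stipulated to have abundant exposed target. To change the pattern, soybean agglutinin would have to stick to the gel at a level approaching its specific binding to the lining. It has no strong positive charge in Tris to draw it there, and 5 μg/mL with blocking, detergent and three washes makes such retention unlikely. Competition with the appropriate sugars would be useful if I were inferring an unknown composition, but this prediction does not depend on it.

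Could a real signal be hidden? A watery gel might shrink or wash out during rehydration, leaving a dark lumen. Fixation should hold its protein-associated material, though, and with abundant target the loss would have to be nearly complete to erase the staining. Retracted or patchy gel is more plausible. Sectioning exposes both compartments directly, so 30 minutes should allow adequate access, and wheat germ staining on a neighbouring section would confirm that soybean-negative gel is still present.

I predict that wheat germ agglutinin will stain both the gel and the lining strongly, while soybean agglutinin will stain the lining and leave the gel at or near background. The lectin-free slides should show only background in both compartments.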